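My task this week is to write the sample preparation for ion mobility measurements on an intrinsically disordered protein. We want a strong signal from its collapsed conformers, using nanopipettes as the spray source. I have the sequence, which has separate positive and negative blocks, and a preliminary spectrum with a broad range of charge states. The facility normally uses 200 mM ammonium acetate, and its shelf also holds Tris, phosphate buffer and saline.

The charge blocks decide this. If their attraction collapses the chain, dissolved ions will weaken it and shift the spectrum towards high charges and extended shapes. Even our standard volatile buffer will do that. Saline is tempting because folded proteins can look smaller in it, but here expansion in solution should outweigh any compaction by bound sodium.

I will specify about 20 mM ammonium acetate, solubility permitting, with no NaCl. By I = ½Σcᵢzᵢ², where c is each ion's concentration and z its charge, that cuts ionic strength tenfold. Tris may favour compact ions and phosphate somewhat larger ones, but those need separate tests, since the formula does not capture buffer chemistry.

The protocol will fix tip size and gentle source conditions. Each charge state's cross section distribution gets scaled to unit area and weighted by its intensity share before summing. I am generalising from a single protein, so replicates at 20 and 200 mM must confirm a smaller mean and larger compact fraction in the dilute buffer.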